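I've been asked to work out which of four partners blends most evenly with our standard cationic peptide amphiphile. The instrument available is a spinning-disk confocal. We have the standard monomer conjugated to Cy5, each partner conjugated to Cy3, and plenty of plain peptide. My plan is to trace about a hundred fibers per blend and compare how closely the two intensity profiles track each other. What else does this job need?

It needs the reverse conjugates before I can believe that comparison. With cationic C16 amphiphiles under TIRF, the mean and distribution of the correlation shift when Cy3 and Cy5 trade monomers, even at 5 mol%. Whether that carries over to our confocal is uncertain, but I can't presume that always putting Cy5 on the standard makes things fair. I would need several independent preparations of each assignment, run together, to see whether their means separate clearly beyond the scatter among repeats.

The plain peptide is the better route. I'll mix before assembly, let fibers form fully, and record CD near 220 nm across ratios at 40 µM total. A clear departure from the composition-weighted pure signals suggests mixing.

I'll add deuterium exchange, diluting 4 mM pure and equimolar fibers 100-fold into D2O and checking that they survive. Provided the masses are distinguishable, mass spectrometry will give each monomer's fully deuterated fraction over minutes to days. Kinetics drawing together in a blend suggest mixing.

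Those two measurements will set my qualitative order, and the confocal will show coarse structure.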